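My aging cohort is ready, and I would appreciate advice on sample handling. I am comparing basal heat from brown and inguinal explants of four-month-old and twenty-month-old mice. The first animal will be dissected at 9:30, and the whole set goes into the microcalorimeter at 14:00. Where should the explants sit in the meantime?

Place them immediately in 37 °C high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin, and keep them warm until loading, within six hours. Cooling is unnecessary and lowers basal heat. In brown fat, ice can halve it despite preservation buffer and rewarming, while sparing isoproterenol-stimulated output, so a good drug response cannot vouch for your baseline. Because the supporting evidence is limited, also load age-matched tissue harvested just before 14:00, and check the held-to-fresh ratio of basal heat per gram, with its confidence interval, for each depot.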